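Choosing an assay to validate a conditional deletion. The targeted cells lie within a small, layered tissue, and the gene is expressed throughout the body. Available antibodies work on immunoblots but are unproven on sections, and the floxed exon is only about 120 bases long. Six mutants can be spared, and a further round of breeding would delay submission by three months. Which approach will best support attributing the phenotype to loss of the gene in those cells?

I would use BaseScope in situ hybridization with a probe confined to the floxed exon. It works on targets of roughly 50 to 300 bases and shows which cells have lost the intact transcript, with neighboring layers as internal controls. Standard RNAscope needs about 300 bases or more, and probes outside the exon may still detect mutant RNA. A whole-tissue immunoblot could hide complete deletion behind expression in other cells.

Order the custom probe now, since it may take a few weeks, and optimize on wild types. Use three mutants for sections and three for protein and RNA, each with a littermate control. If the tissue is paired, use one side for each purpose and get six animals per assay. Choose the earliest available age after deletion, so that missing cells aren't mistaken for missing expression.

Fix in 10% neutral buffered formalin for 16 to 32 hours, embed in paraffin and cut at 5 micrometers. Mount mutant and control on the same slide, and run Ppib and dapB controls, with a cell marker on adjacent sections. Count dots per cell in targeted and untargeted layers, blind to genotype, treating each animal as one replicate. Short probes give sparse signal, so compare populations rather than calling individual cells negative.

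For protein evidence, immunoblot microdissected layers or sorted cells, with markers to show enrichment. RT-PCR from the flanking exons will confirm the deleted transcript. Check the exact exon length, because a coding exon of 120 bases would be removed in frame and could leave a partly functional protein, only about 4 kDa smaller.

Try the antibodies on spare sections too, since selective loss of staining would validate them and strengthen your case. If BaseScope is too faint, fall back on laser capture and exon-specific RT-qPCR, keeping one unfixed frozen piece per animal for this. Together with normal Cre-only controls, either route should support the attribution without more breeding.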